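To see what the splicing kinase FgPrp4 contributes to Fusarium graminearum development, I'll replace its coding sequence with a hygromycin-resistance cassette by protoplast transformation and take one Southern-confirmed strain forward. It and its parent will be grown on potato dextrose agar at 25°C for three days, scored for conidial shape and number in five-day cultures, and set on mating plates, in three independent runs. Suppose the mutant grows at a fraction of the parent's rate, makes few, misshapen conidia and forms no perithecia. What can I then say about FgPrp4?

Gene replacement works most simply in a haploid organism that can survive without the gene and be purified to one nuclear type. F. graminearum is haploid, and it is self-fertile, so missing perithecia cannot be blamed on an incompatible partner. Prp4 is essential in fission yeast, which raises the possibility that your strain survives through residual wild-type nuclei or a suppressor. A Southern showing loss of the native band in a single-spored isolate largely settles the first. Suppressors are a real possibility in a slow-growing splicing mutant, but they would soften the defects, leaving your conclusion that the gene matters intact. Freeze the strain early and avoid subculturing fast-growing sectors.

Your three runs also test just one transformant, and protoplasting can introduce unrelated mutations. Such a mutation would have to cause most of this severe phenotype to mislead you. That is much less likely than the confirmed loss of a conserved spliceosomal kinase doing so, although restoring the gene, or examining a second independent deletion, is what would secure the attribution.

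The main limit is that poor growth can itself reduce conidiation and prevent fruiting. With growth at a fraction of normal, this could explain much of the reproductive defect. Misshapen conidia show more than a shortage of biomass, but could still follow from generally impaired splicing. Normalising spore counts to biomass and giving the mating plates extra time would help distinguish delay from failure.

You can say that the deletion strain is viable but severely impaired, and that FgPrp4 is very likely needed for normal vegetative growth, normal conidial production and shape, and perithecium formation under your conditions. Complementation would make that firm. These results would not show a dedicated developmental role or establish that mis-splicing causes the defects, which would need RNA measurements such as intron retention.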